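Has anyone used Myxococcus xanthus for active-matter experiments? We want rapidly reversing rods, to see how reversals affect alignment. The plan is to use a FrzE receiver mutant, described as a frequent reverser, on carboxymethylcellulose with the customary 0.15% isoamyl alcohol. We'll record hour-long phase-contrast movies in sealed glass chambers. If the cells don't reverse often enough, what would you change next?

Best answer. Most people would suspect that the alcohol was evaporating, but sealed glass should prevent that.

You are stacking two ways of speeding up a switch, namely cutting out its inhibitor and raising its input. Treatments that each increase cycling can stop it when combined, because cycling may only work over a limited span of activity.

Your strain owes its reputation to missing inhibition, and 0.15% is enough to saturate even wild type. Together they'll give you almost non-reversing rods, and adding alcohol would waste more runs.

Lower the dose. This mutant is the faster reverser only up to roughly 0.075%, beyond which it nearly stops, probably because it gets too much signal. Compare it with wild type at 0, 0.03, 0.06, 0.09 and 0.15%. To check the diagnosis, delete the amplifier FrzZ from the mutant: high-dose reversals come back, which a lack of signal wouldn't explain. They return only to a moderate rate, so for your alignment movies, start with the original mutant at about 0.03%.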